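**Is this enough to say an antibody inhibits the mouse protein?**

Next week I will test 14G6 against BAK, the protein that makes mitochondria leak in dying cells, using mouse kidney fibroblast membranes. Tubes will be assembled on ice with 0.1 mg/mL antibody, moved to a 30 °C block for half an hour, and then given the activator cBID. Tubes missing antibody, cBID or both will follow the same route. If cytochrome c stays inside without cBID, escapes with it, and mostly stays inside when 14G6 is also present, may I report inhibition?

Rejecting that result because the tubes started on ice would throw away a sound measurement. Cold causes trouble when it lasts for the whole antibody pre-incubation. In fibroblast membranes, that treatment lets 14G6 block human BAK but leaves mouse BAK poorly inhibited, because efficient binding to the mouse protein requires a step at 30 °C.

Your tubes spend half an hour at exactly that temperature before they see cBID. The antibody therefore gets its warm binding period while BAK is still resting, and where you did the pipetting is beside the point.

Your controls also support the ordinary reading. Retention of cytochrome c without cBID would show that the heating block did not itself cause leakage. Release with cBID alone would show that the membranes still respond, and it gives you a reference with the same temperature history.

Run the experiment unchanged. If you see the pattern you describe, report that 14G6 inhibits mouse BAK, giving the reduction you measure and the dose, time and temperature of the pre-incubation.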